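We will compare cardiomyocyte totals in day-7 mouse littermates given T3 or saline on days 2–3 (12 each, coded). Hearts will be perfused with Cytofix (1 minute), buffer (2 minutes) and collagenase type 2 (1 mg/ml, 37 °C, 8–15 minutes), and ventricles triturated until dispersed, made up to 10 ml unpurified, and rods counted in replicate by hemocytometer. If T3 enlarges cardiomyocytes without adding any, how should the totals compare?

Let's write the count as true cell number, times the fraction released intact, times the fraction recognised as rods. Neither fraction has to be perfect, but both must be similar between groups, so we need to ask what else T3 changes.

A treated heart may be larger, with somewhat more mature matrix, and collagenase could release its cells at a different rate. That would matter if we stopped at a fixed time and discarded whatever remained. Here the enzyme arrives through the coronary vessels, digestion time can be adjusted, and we triturate until the ventricles are dispersed. Day-7 hearts also have little collagen, and there is no settling or gradient step to select cells by size. As a rough illustration, a false 20% excess would require 90% recovery in one group and 75% in the other. A release gap that large should show up as leftover tissue or clumps, and a much smaller one is more likely.

Next we ask whether the cells are equally countable. In a live isolation, damaged myocytes round up, and larger or more mature cells might survive differently, so counting only rods could bias us. The brief fixation comes before digestion, though, and helps hold the cells in their elongated shape. Control myocytes are already elongated by day 7 and distinguishable from small non-muscle cells, so enlargement should move few of them across our recognition threshold. If T3 advances binucleation, each binucleate cell still counts once.

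We should therefore expect about the same total in both groups, with larger rods after T3. Both totals may fall somewhat below the true number, but the losses should largely cancel. Bigger cells occupy a negligible part of the 10 ml, so concentration times that volume remains a fair comparison, and noting any residue as we go will confirm that dispersal was comparable.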